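What else could make a score fall?

Ecologists often read merged land cover scores as the percentage of ground under forest or crops. The scores also drop wherever the source maps disagree. A species living in badly mapped country can thus appear to shun nearly every habitat.

Microscopists use correlation to judge whether two proteins sit together. In super-resolution images, a scarce protein shows up as faint, scattered dots, and this noise probably drags the correlation down. A protein that merely becomes rarer can seem to leave its partner.

Both numbers respond to something besides their advertised subject, so groups that differ in that respect are misjudged.

Exercise

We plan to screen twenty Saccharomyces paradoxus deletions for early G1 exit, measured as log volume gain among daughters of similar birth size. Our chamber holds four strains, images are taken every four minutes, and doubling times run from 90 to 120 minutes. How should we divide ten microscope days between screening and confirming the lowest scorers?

Solution

Growth rate enters this score much as map agreement and protein abundance enter those above. Log gain is specific growth rate times time spent in G1, so the confirmation days could go to strains that are merely slow. Better images, which help the ecologist, would change nothing, because the small gains are real.

In S. cerevisiae doubling in 86–124 minutes, G1 duration at a given birth size barely changes with growth rate, while gain does. That is an empirical finding, and may not hold in a relative.

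Reserve the first days for filming wild type on carbon sources that cover the mutants' growth rates. If the curves of duration against birth size coincide, screen on size-matched G1 minutes. Collect at least 100 daughters per strain, all born at least 100 minutes before filming stops. Spend the remaining days confirming strains with altered timing, at 300 daughters each.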